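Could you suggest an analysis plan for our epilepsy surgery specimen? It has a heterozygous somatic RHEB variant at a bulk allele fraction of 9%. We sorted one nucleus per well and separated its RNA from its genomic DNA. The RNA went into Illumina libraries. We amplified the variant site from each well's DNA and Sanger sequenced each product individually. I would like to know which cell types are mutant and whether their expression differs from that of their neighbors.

You can call each well's genotype and use it directly. Extra filtering is needed when genotypes come from long-read amplicons of pooled, barcoded cDNA, where chimeras or misread tags may create spurious molecules. In that design, carrier types should be established only from molecules whose barcode and UMI also appear in the short reads for that gene. Your genotypes come from DNA amplified and sequenced one well at a time, so there is no pooled molecule to trace back to its nucleus.

Start by inspecting the traces and any blank wells, and mark failed reactions as missing. Call a nucleus mutant when it shows a clear variant peak. Expect around 18% mutants, twice the bulk allele fraction, with allowance for tissue sampling and sorting. Allelic dropout will make some carriers look normal, and you can gauge it at a germline heterozygous site.

Next, join genotypes to cell types by well position. Report mutant fractions with confidence intervals, leaving poorly sampled types unresolved. Then use those same calls to compare expression within each carrier type, accounting for plate.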